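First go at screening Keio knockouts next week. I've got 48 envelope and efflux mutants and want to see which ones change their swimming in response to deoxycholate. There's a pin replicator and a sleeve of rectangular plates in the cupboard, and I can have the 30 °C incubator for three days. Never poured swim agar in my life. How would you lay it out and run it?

Pin just 12 widely spaced mutants per plate, plus BW25113 and a fliC knockout, because halos merge at 96-well spacing. Use 0, 0.05 and 0.2% sodium deoxycholate in duplicate, making 24 plates per run.

Autoclave LB with 0.3% agar, cool to 50 °C, add deoxycholate and pour 40 ml per plate on a level bench. Let them set for two hours and never invert them. Pin overnight cultures halfway down, incubate in a humid box and photograph hourly from five hours.

Use day one to pilot timing and doses with the parent and tolC, then screen twice, shuffling positions. Compare each mutant's treated/untreated diameter ratio with the parent's. Bile salts can soften swim agar, and deoxycholate alone may too, so wider halos could just reflect the gel. Confirm hits by filming cells in broth with and without it. Check growth in matching broth too, and retest sensitive mutants at lower doses, since poor growth mimics poor swimming.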